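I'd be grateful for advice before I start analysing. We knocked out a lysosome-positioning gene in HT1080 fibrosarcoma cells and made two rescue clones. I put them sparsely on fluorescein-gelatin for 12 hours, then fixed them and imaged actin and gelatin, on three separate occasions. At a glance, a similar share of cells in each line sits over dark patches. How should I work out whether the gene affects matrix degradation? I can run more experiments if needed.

Dark patches form where a cell digests its own substrate, where it used to sit, or where protease it released on vesicles has landed. Degradation away from cells can change far more than degradation under them, so your lines could differ considerably despite looking alike. Adding everything into one number per cell would shrink the larger difference.

Begin by thresholding actin and filling the holes. Subtract this mask from the field to get cell-free area. With filenames hidden, count the spots and assign each to inside or outside. Inside spots that coincide with actin puncta are plausible invadopodia. If you automate, settle on one threshold and size limit that reproduce hand counts, including tiny spots. If patches run together, use degraded area per compartment.

For each repeat, calculate 100 × cells with spots beneath them ÷ all cells, then inside spots ÷ degrading cells, and finally outside spots ÷ cell-free area. The last is the one you would otherwise miss. It makes no allowance for the number of secreting cells, so compare only sparse cultures of equal density and incubation time.

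Incubate a coverslip with no cells as your blank, because the spaces on seeded ones may be digested. This pattern has been examined in few lines, and if your outside counts are no higher than the blank, you can rely on the under-cell measures.

If they are higher, film the lines on the same gelatin, taking a frame every 10 minutes throughout the incubation. Speeds on another coating could mislead you. If the line with more outside spots is no quicker, longer journeys are an unlikely explanation, though it could still leave more footprints along each path.

To pin the effect on secretion, examine serum-free conditioned medium by zymography and immunoblotting, loading by cell count. Stain outside spots for CD63 and a candidate such as MT1-MMP, and probe pelleted vesicles for both. Then knock down the protease and recalculate all three measures.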